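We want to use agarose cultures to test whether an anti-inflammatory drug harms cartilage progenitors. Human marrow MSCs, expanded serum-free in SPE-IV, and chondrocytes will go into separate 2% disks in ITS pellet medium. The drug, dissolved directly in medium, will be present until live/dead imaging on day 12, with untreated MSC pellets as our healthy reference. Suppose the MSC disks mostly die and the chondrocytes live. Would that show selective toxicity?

Solvent toxicity would normally be the first question, but your drug goes straight into the medium.

Notice, however, that your treated cells and their healthy reference live in different arrangements. A bare-bones medium may be enough for cells in a compact mass and too little for the same cells held apart, possibly because attachment helps keep them alive. Any death from that difference gets charged to the treatment. If cell types differ in their tolerance, it even looks selective.

Your supposed result could appear with no drug at all. The pellets would live, the embedded chondrocytes would live, and the embedded MSCs could be dying by day 10. You might label a harmless compound a danger to progenitors. Untreated MSC disks would expose the mistake, though a dying baseline would still leave little room to measure toxicity.

So no, because ITS pellet medium is not dependable for keeping serum-free-expanded marrow MSCs alive in agarose. Supplement it with 5% SPE-IV from embedding onward, which maintains viability and is compatible with chondrogenesis. Give the chondrocytes the same mixture so that drug exposure is comparable, and include untreated disks of both cell types. Support for this dose is thin, so first stain undigested, drug-free MSC disks around day 10, with and without the supplement. Once the supplemented baseline is healthy, measure each cell type's drug response against its own untreated disks.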